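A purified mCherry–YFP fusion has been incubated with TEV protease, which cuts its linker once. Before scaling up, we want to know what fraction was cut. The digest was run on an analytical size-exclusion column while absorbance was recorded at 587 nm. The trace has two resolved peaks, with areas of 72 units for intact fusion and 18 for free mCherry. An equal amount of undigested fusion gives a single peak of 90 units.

Start with how molecules become signal. Suppose there are N fusion molecules and a fraction f is cut. If each free mCherry contributes signal a and each intact fusion contributes b, the product signal is P = afN and the uncleaved signal is U = b(1 − f)N. Writing k = a/b and eliminating N gives

f = P/(P + kU).

The familiar P/(P + U) is therefore correct when k is 1.

On an anti-mCherry Western blot, a and b depend on transfer, retention on the membrane and antibody binding. Free mCherry can give far less signal per molecule than its parent there, so the simple ratio can be several times too low and needs checking.

These peaks, however, were measured in solution. Each species carries one mCherry chromophore, and YFP absorbs negligibly at 587 nm, so a equals b. The areas bear this out, since the precursor lost 18 units and the product gained 18.

Set k to 1 and calculate as usual: f = 18/(18 + 72). The digest is 20% cleaved.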